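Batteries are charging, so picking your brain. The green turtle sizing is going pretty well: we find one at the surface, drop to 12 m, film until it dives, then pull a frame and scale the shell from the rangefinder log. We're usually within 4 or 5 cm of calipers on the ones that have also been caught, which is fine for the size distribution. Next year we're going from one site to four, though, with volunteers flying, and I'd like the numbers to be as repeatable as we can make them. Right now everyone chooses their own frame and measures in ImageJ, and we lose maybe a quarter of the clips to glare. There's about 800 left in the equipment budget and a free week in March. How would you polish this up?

I'd spend the March week on a fixed protocol and a calibration trial that includes flying higher. Your accuracy is already good, so the main risk is that differences between crews look like differences between sites.

Tilt and bad readings over water can put a rangefinder out by perhaps 30 to 40 cm, well beyond its specification. That's about 3 cm on a metre of shell from 12 m, and half that from 24 m. Climbing costs pixels, though, especially with small turtles or a wide lens, so test before switching.

Frame choice is another cheap gain. Require the shell to be level, at the surface and near the image centre, with both ends visible and the camera pointing straight down. Take the median of three frames, from separate breaths where possible, and recheck any set spanning more than about 5%. Have volunteers send whole clips and logs to one or two measurers, using an ImageJ macro and a picture of landmarks matching your caliper length. If volunteers must measure, have them qualify on 20 reference clips, then remeasure a tenth of their work blind. MorphoMetriX is a good free alternative if nobody wants to maintain a macro.

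For glare, fly with the sun roughly 20 to 40 degrees above the horizon, favour calm water, and shift position to keep the reflection off the turtle. Try a polariser too, though it helps less looking straight down and costs light. Keep the shutter around 1/1000 s and fix the video mode everywhere, since changing it can alter the crop and your scale.

Put about 200 into four rigid, turtle-sized floating targets, 200 into polarisers if a trial one helps, and the rest into batteries. Each crew should film its target at the agreed height every session, with errors above 2 to 3% prompting a check. A quick climb and descent at the start of each recording makes it easy to align video and rangefinder log.

In March, allow a day to calibrate each drone, two for all pilots to fly the same targets and turtles, one for blind measuring, and one to write a single-page field card. Include repeated, separate hovers at 12, 20 and 30 m, and adopt the height with the least scatter that still shows the shell edges clearly. Aim for crew averages within about 2 cm on the same target. Remeasure 30 old clips under the new rules as well, so this year's data stay comparable.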